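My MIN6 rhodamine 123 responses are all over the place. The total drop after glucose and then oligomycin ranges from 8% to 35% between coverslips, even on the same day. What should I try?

Standardize loading and wash timing first. Quenching depends nonlinearly on dye content, so coverslips loaded together but imaged in turn can respond very differently. I would work through these in order.

1. Stagger the loading. Give each coverslip 10 µg/mL for exactly 15 minutes at 37°C, wash for 10 minutes and record immediately.

2. Match the starting metabolic state. Allow each one 60 minutes in 2 to 3 mM glucose, including loading, because cells fresh from high-glucose medium have less room to hyperpolarize. Keep the chamber temperature steady.

3. Remove drug carryover. Oligomycin sticks to plastic, so rinse the chamber and lines with ethanol and then plenty of buffer.

4. Compare similar cells. Use 60 to 80% confluence and avoid thick clumps, which load unevenly.

5. Keep illumination fixed, subtract background before normalizing, and correct drift against a vehicle run.

For a quick diagnosis, plot your existing responses against time since loading, starting brightness and run order. A relationship with either of the first two suggests dye content, while a good first run followed by poor ones, despite fresh loading, suggests carryover.

Score the glucose and oligomycin steps separately. Oligomycin can dim mitochondrial dye without hyperpolarization in INS-1 cells, and possibly in MIN6. Trust that step only if, at 60x, fluorescence also falls in mitochondria-free nuclear regions, which track cytosolic dye.

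Finish future runs with 2 µM FCCP and express the glucose response as a fraction of the baseline-to-FCCP range. If that is consistent, the scatter was mostly technical. If it still varies, try a lower passage and check glucose-stimulated insulin secretion.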